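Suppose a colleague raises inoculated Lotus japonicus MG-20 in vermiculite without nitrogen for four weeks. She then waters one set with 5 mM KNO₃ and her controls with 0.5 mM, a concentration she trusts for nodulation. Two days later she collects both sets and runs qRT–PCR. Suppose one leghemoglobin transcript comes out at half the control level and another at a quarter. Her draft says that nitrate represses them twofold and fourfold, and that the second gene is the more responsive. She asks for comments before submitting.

Her ratios describe the difference between low and high nitrate. They do not establish the full response of either gene, because her controls were treated too. In MG-20 nodules raised this way, two days at 0.5 mM can reduce leghemoglobin transcripts by approximately a third to two-thirds, a repression that depends at least partly on the regulator NLP4. That nodules form at this dose is no assurance that their expression is unchanged.

The loss also varies among genes, which puts her ranking in doubt. For any gene:

Total fold repression = (level at 0 mM ÷ level at 0.5 mM) × (level at 0.5 mM ÷ level at 5 mM)

She has only the second factor. If the first happened to be 3 for her first gene and 1.5 for her second, both would be repressed sixfold overall. She cannot fill it in from a typical value, so she needs to repeat the experiment.

1. Grow a fresh batch on nitrogen-free B&D for four weeks from inoculation.
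2. Leave one group at 0 mM, which is the essential change. Give others 0.5, 5 or 10 mM KNO₃ for two days.
3. Give a further group 10 mM KCl over the same period, to show what salt alone does.
4. Harvest them all together, since aging itself lowers Lb1 and Lb2 expression.
5. Use a separate assay for every gene. Primers placed in the Lb1 3′ untranslated region and the Lb2 5′ untranslated region resolve that nearly identical pair.
6. Scale each measurement to the geometric mean of two stable references, for example ubiquitin and eIF4A, and then to the 0 mM group.

Her existing result can stay in the paper if it is labeled as 5 versus 0.5 mM. She should withhold the claims about total repression and the more responsive gene until she has the nitrate-free comparison.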